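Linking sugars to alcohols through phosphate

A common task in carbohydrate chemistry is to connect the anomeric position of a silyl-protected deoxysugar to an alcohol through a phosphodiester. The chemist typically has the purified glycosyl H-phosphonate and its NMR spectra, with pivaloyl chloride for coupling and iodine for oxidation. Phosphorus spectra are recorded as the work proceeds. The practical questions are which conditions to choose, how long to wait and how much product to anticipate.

The changing phosphorus signals come from three successive events: activation of the H-phosphonate, capture by the alcohol, and oxidation to a diester resonating near −2 ppm. Activation, however, also places a good leaving group on the anomeric carbon. Pyridine, the traditional solvent, is a nucleophile in vast excess and can attack there. The resulting N-glycosyl pyridinium cation may be a major by-product, yet it has no phosphorus signal of its own.

The remedy is to conduct both stages in 2,6-lutidine, whose flanking methyl groups hinder attack at carbon. The dried salt and alcohol (4–5 equivalents) are dissolved in dry lutidine (1–2.4 mL per 0.1 mmol) and treated with pivaloyl chloride (2.5–4.5 equivalents) at room temperature. Coupling takes about a day and is ended as soon as ³¹P NMR shows completion. Iodine (1.5 equivalents) in 50:1 lutidine/water is then added at 0 °C, followed an hour later by buffered thiosulfate.

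Simple primary alcohols give about 40%. Experience covers very few substrates, and the advantage over pyridine is unquantified, so each new sugar merits a small pilot reaction.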